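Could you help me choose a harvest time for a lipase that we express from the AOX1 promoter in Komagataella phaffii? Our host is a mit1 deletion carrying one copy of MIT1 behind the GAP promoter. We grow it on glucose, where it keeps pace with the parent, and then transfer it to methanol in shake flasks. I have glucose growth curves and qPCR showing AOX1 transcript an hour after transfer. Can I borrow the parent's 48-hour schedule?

Settle the Mit1 supply before fixing a harvest time. Native MIT1 climbs steeply on methanol, whereas GAP output can drop, so expect your single copy to give weaker AOX1 and DAS expression and slower growth. Lipase output may suffer too.

1. Build verified two-copy and, if practical, three-copy hosts. Run them beside your strain and the deletion complemented with native-promoter MIT1.
2. Measure MIT1, AOX1, DAS and FLD1 transcripts before transfer and hourly for four hours, relative to ACT1 and the glucose-grown control. Your benchmark is the control's induced level. A good first hour can hide a later shortfall.
3. Follow growth for several days, assaying supernatant formaldehyde with Nash reagent. It should peak briefly and clear.
4. Take the fewest copies that match the control in growth and clearance, then run a lipase activity time course in that host to choose the harvest.

Two copies may well recover growth, but evidence is limited to a few batch-grown strains. If you intend to tune expression through methanol concentration, return to the native promoter, because added copies do not restore that response.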